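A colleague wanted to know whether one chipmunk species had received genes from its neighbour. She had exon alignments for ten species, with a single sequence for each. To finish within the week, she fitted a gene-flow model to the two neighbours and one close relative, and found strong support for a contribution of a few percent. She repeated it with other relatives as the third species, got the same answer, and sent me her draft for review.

The essential next step is to run all ten species in bpp, both with and without the major gene-flow events elsewhere in the tree. For a signal this small from single sequences, either adding species or modelling other events can overturn a decisive verdict. Her repeats don't exclude that, because triplets can agree while all leaving out the same history.

She should fix the tree and economize by splitting the loci into random halves. Her search for major events should cover ancestral and sister lineages. She should also fit sets of about five species that include the lineages involved, again under both models.

For every fit and direction, she should report the introgression probability φ, its interval and B ≈ Prior(φ<0.01)/Posterior(φ<0.01), using a uniform prior and checking 0.001 as a second cutoff. Her claim stands if B stays above 100 throughout.

If the verdicts differ, the draft should call the event unresolved. Experience with this problem is limited, and a ten-species rejection would not prove her triplets wrong. Phased data from more recipient animals would then be worth trying.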